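When a signal requires both an activity and something extra, it misses cases that have only the activity.

Motor proteins on microtubules give a strong diffraction signal only if they are regularly positioned. A mutant that binds abundantly but flexibly therefore looks scarce by diffraction, although averaged electron micrographs show that it is there.

Retinoic acid signalling is commonly mapped by staining for RNA from its target gene RARβ. The late chick tailbud stains weakly despite active signalling, which another target reveals, possibly because the two genes respond to different receptor combinations.

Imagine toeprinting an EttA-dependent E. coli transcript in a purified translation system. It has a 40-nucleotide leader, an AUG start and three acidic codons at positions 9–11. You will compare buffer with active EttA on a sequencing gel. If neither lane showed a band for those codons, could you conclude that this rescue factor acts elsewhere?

The cases match in logic, though not in mechanism.

| Signal | Event sought | Extra requirement |
|---|---|---|
| Diffraction | Motor binding | Regular order |
| RARβ stain | Signalling | That gene responding |
| Toeprint | Obstructed translation | Ribosome staying bound |

Some EttA sites give no toeprint, probably because the acidic peptide causes ribosomes to leave. Concluding "elsewhere" could therefore eliminate the true site.

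What to do instead:

- Include EttA-EQ2, an ATPase-deficient mutant that can catch ribosomes at the motif.
- Run it beside buffer and active EttA, starting at 5 µM protein, on native and motif-neutralised templates.
- Expect a start-codon band too, and try less mutant if nothing else appears.
- Read an internal band found with the mutant but not buffer as a probable unstable complex at the motif, provided that neutralisation abolishes it.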